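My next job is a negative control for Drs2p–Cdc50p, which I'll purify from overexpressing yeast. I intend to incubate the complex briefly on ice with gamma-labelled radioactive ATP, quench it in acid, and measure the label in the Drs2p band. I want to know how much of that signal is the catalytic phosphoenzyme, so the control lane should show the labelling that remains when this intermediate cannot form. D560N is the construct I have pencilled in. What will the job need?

D560N does carry a cost. Overexpressed in yeast, it gives very little Drs2p or Cdc50p, which is why I would choose E342Q for an ordinary ATPase assay. Here, though, my control has to be incapable of forming the phosphoenzyme. E342Q is a dephosphorylation mutant and still has the aspartate that accepts the phosphate. D560N removes that site, so it is the right construct whatever lies behind its poor expression.

First, I'll verify the D560N plasmid by sequencing and co-express the mutant with Cdc50p, using the same tag and strain as for wild type.

Second, I'll purify a small batch of each to estimate recovery per litre. Dividing the amount of complex I need by that recovery gives the culture volume, and I should budget for a much larger mutant culture.

Third, I'll prepare both at the required scale by the same procedure. I'll run the mutant beside a dilution series of wild type, quantify the Drs2p band, and check Cdc50p too. Total protein alone would be a poor guide, since contaminants can make up more of a low-yield preparation.

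Fourth, I'll match the amount of Drs2p per reaction by concentrating the mutant or diluting wild type. Final detergent, lipid and buffer concentrations need to agree as well.

Fifth, I'll label both on ice with the same ATP mixture for the same time, quench with acid, and wash the precipitates. I'll use an acidic gel system and avoid heating the samples, because the aspartyl phosphate is labile.

Finally, I'll measure radioactivity at the Drs2p position and normalise it to the Drs2p loaded. Whatever label appears with D560N is unrelated to phosphorylation of the catalytic aspartate, so subtracting it from wild type gives the signal I want.

I'm going ahead with D560N at a matched protein amount.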